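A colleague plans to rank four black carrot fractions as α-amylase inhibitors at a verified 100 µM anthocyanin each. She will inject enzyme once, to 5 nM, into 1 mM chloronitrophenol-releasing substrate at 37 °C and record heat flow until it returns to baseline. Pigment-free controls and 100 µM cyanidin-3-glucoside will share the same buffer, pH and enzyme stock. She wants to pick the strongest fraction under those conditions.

The plan answers her question. Black carrot fractions call for care when their rates are read from absorbance at 405 nm. In some laboratories' hands, they then equal or outrun the control despite blank subtraction, although at least some inhibit by calorimetry at a higher dose. An optical screen would therefore need product standards with and without the fractions, and a second measurement of the apparent negatives.

Her rates, however, come from heat. The substrate still releases a colored product, but its absorbance enters none of her calculations, so chloronitrophenol standard curves would add nothing to this ranking. Equal, verified doses and a common reference already make the comparison fair.

She should replicate the runs as usual and take baseline-corrected initial power over the same early interval in each. Fractional inhibition is one minus the ratio of sample power to control power, and an inhibited reaction will also take longer to finish. She can go ahead as planned, report the order at 100 µM relative to cyanidin-3-glucoside, and select the fraction that lowers initial power most.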